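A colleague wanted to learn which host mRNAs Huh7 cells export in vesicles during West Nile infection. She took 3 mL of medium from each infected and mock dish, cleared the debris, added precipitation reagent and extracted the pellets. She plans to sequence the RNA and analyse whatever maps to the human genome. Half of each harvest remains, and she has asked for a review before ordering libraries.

Precipitating directly and keeping only human reads is the customary route, but it puts virions into the infected samples alone. Filtering cannot restore the depth spent on their genomes or reveal which human RNAs travelled with them.

She should start again from the reserved medium, using the fact that vesicles tolerate heat better than these virions. After clarifying at 5,000 × g for an hour at 4°C, she should add RNase A to 1 U/mL, omit detergent, and only then incubate for an hour at 56°C. The pairing is essential, because heat exposes the genomes and the enzyme destroys them. A merely heated sample can be noninfectious yet still contain viral RNA. Next comes a 15-minute spin at 3,000 × g and 4°C, precipitation of the supernatant, and immediate lysis of the well-drained pellet in strong denaturant. Mocks need identical handling.

Support for this treatment is narrow, and some cargo may be lost. Working in containment, she should first compare small aliquots with and without treatment by plaque assay, viral RT-PCR and, for mocks, host RT-qPCR.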